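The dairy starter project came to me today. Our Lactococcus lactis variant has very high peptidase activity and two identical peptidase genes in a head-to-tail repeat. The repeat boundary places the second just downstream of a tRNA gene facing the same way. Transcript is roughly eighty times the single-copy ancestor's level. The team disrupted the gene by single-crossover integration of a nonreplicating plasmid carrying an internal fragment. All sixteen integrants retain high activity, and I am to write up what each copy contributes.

That tRNA gene ahead of the second copy matters. Without an intervening terminator, it could drive transcription far beyond the doubling expected from dosage. The second copy might supply nearly all the enzyme, while every recovered plasmid sits in the first. Identical targets need not yield equal numbers of integrants, so I cannot write "redundant" yet.

I will locate each plasmid with long reads extending into the unique flanks or across the repeat junction, checking that the duplication remains. I also need to know which integrants arose independently, since siblings count once. If both classes turn up, I can compare their activities.

If only the first copy was hit, I have learned only that it is dispensable in this assay. More picking might never deliver the other mutant. I would try a replacement construct with a junction-anchored arm, without assuming it will work. Meanwhile, I would compare promoterless, native-promoter and junction-plus-promoter reporters, watching growth for signs of burden. A stronger junction signal would point to copy two, although necessity would still await its disruption.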